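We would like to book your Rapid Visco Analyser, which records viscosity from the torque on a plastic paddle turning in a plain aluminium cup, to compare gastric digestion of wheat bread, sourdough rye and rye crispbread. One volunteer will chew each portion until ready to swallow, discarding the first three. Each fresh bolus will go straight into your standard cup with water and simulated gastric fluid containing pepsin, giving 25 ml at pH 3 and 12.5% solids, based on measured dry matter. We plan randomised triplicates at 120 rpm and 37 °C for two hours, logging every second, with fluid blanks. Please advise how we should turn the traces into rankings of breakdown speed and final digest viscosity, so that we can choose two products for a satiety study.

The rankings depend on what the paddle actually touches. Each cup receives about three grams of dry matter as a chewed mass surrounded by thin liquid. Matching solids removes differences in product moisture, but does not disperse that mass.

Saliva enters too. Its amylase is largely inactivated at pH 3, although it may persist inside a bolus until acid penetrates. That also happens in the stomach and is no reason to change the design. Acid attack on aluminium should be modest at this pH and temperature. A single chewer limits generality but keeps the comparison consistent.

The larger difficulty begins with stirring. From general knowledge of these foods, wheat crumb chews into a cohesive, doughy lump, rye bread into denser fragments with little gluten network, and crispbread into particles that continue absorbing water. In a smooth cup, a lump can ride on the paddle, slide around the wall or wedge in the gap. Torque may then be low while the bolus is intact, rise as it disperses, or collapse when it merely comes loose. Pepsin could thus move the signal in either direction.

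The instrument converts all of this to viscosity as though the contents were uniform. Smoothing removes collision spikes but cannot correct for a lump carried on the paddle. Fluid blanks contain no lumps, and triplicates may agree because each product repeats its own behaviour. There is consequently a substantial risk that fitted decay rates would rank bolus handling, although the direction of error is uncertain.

Could sieving replace the traces? It would describe the contents accurately, but a bolus that survived by riding on the paddle would still be scored as resistant to digestion. Any of the three foods could do this once saliva has bound it together. The mixing itself has to change. A lump breaks when one side is driven and the other is held, and a smooth wall provides almost nothing to hold it. Trimming the paddle would give it more room to escape, while homogenising would remove the process being compared.

The cup should therefore receive three thin vertical plastic baffles, spaced evenly around the wall and leaving roughly 1 mm of clearance from the standard paddle. A run with warm gastric fluid should confirm free rotation and secure attachment. One pilot bolus of each product should then be inspected to confirm that it no longer circulates intact, after which the triplicates can proceed at fixed settings.

Coarse fragments should catch briefly between paddle and baffle, so the time at which spikes disappear from the unsmoothed trace provides a qualitative ranking of breakdown. The baseline over the last ten minutes ranks final apparent viscosity, which is only comparative because baffles alter the calibrated geometry. The two products most clearly separated on these measures should go forward.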